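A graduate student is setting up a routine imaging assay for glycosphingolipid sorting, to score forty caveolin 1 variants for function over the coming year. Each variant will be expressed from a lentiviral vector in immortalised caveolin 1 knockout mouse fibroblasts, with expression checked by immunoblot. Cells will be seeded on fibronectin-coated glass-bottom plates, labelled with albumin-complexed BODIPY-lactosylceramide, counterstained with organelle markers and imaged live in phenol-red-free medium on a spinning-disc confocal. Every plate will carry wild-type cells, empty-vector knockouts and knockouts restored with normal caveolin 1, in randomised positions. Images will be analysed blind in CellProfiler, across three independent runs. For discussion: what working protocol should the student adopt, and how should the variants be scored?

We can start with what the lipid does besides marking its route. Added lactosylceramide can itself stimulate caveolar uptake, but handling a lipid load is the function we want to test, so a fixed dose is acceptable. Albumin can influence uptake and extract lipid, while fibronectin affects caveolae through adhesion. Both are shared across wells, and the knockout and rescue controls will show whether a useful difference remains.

But what exposure would make sorting depend on caveolin? Knockouts keep their other endocytic routes, which could handle a brief label normally. If caveolae carry only a small, slow share of the traffic, their loss may show only under sustained excess. A cold pulse supplies one limited dose, and a longer chase adds no lipid, so dead variants could look functional.

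I would load continuously with about 5 µM probe for three hours at 37 °C, chase for one hour and image with a far-red lysosomal marker. We score the fraction of each cell's probe in lysosomes, scaled on each plate from knockout at zero to rescue at one, and flag poor expressers. We expect lysosomal puncta when caveolin fails and a perinuclear pool when it works. Results vary between laboratories, so before screening we must confirm that loading separates our control lines, with a fifteen-minute label alongside in which they should match.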